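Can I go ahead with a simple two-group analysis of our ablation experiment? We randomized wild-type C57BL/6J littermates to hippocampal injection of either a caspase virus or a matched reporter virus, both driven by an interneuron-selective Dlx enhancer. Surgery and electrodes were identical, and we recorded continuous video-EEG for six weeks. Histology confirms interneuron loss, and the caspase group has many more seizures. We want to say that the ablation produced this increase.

Best answer: Yes. Littermate comparisons become misleading when only the ablated mice carry a driver allele such as Vgat-FlpO, since those carriers can seize after surgery without any ablation. Your mice are all wild type, with targeting supplied by the virus, so no driver allele separates the groups. Randomization and matching surgery take care of the shared background.

Compare seizure frequencies with the mouse as the unit, for example by negative binomial regression with log recording time as an offset. Report the rate ratio and its confidence interval. A clear excess supports your conclusion.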